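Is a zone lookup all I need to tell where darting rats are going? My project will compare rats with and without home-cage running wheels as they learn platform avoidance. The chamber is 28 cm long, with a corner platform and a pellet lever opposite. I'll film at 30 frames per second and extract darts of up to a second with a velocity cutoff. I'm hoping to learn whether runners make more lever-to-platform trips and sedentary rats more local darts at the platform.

You need to do the lookup twice. Using only a dart's own frames tells you where the rat exceeded your cutoff, which doesn't establish where it came from or stopped. In your kind of experiment, a large group difference in darts touching just one goal can drop out of detection when one second is added on each side. Other differences can appear at the same time.

Here is the procedure.

1. Save the first and last frame of every dart, along with the whole session's track.
2. Look up the zones touched within those frames, and assign platform only, lever only, both or neither.
3. Subtract 30 from the first frame and add 30 to the last, which gives 1 s each way at your frame rate. Assign a second label from this range, without redetecting darts or redrawing zones.
4. Calculate the four proportions for every rat under each labelling.
5. Apply the same runner versus sedentary comparison to both sets.
6. Before counting any dart as part of a trip, view its track or clip and confirm that it sits inside one unbroken movement between the goals.

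Don't assume the second label is the true one. More frames can only preserve or add zones. When "platform only" becomes "both", it could be that the cutoff caught just the quickest stretch of a crossing. It could also be that the rat left the lever, paused and then made a separate dart at the platform. The label looks identical in those cases, which is why you need step 6.

Nor should you expect everything to shift. A group difference in the "neither" category can persist across both windows. Show the two analyses side by side, and tell readers exactly which conclusions about exercise change.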